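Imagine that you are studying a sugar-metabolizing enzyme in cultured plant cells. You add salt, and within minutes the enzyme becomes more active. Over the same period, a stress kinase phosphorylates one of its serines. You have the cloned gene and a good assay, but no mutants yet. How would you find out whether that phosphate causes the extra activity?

Most of you would substitute alanine. But if alanine breaks the enzyme, the response vanishes whatever the phosphate does. In mammalian phospholipase D1, alanine at Ser-505 reportedly abolishes resting activity, while glutamine removes the site and keeps the enzyme working.

That is slender evidence for other proteins, so build both. Express them at wild-type levels, measure without salt, subtract the empty-vector background from everything, and divide mutant by wild type. Choose a residue that gives about one, whatever its shape. Only then add salt. If neither passes, these mutants cannot answer your question.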